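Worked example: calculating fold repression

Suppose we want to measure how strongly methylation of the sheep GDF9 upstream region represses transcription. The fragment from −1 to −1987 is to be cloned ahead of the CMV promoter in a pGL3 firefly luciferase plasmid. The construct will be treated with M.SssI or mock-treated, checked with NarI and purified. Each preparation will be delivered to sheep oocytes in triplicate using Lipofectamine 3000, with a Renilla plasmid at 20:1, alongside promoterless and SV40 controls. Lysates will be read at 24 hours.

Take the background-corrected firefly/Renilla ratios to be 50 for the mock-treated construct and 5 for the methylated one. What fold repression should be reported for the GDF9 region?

The arithmetic gives 50/5 = 10, but luciferase responds to transcription from the whole construct, which here is driven mainly by CMV. M.SssI methylates every accessible CpG, including those in the CMV promoter, luciferase gene and backbone. Methylation of CMV alone can readily cut expression tenfold or more, so the same result could appear with no GDF9 sequence present. NarI protection confirms that methylation occurred without showing which sites matter, and the Renilla, promoterless and SV40 controls do not separate these contributions.

Delivery is a second concern, because the zona pellucida obstructs lipofection and fully grown oocytes transcribe very little. Both raw signals should therefore be well above background, and attached cumulus cells excluded as their source. Even strong signals, however, would leave the attribution problem intact.

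No fold repression can be reported for the GDF9 region. The data show tenfold repression, or a 90% reduction, of the fully methylated plasmid. A methylated and mock-treated CMV-only pair would reveal how much occurs without the insert. To measure the region itself, it should be cloned into a CpG-free reporter, or methylated separately and ligated into unmethylated vector, then compared with an identically handled mock preparation.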